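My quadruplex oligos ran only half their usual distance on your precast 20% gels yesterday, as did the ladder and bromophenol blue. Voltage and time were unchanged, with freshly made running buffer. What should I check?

Check the fresh running buffer first. Because the ladder and bromophenol blue slowed along with your oligos, the gel probably saw a weaker electric field, and folding is not the explanation.

The likeliest mistake is buffer that is too concentrated, for example from diluting a 10× stock as though it were 5×, or adding too much KCl. This raises the current and can push the supply into its current or power limit, so the actual voltage falls below the setting. Buffer that is much too dilute, or of the wrong type, can also slow the run. Remake it to match the gel's instructions, normally 1× TBE for a TBE gel, with only your usual potassium supplement. If you kept yesterday's batch, compare its conductivity with the new one.

Next, check the supply itself. A lowered current limit, a switch to constant current, or a second tank sharing the output can all reduce the delivered voltage. Read the live display during the run.

Then check the assembly. Make sure any sealing tape is completely removed from the bottom of the cassette, the electrode contacts are sound, and the buffer stays above the wells. Filling the inner chamber first and leaving it for five minutes will reveal a leak.

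The quickest test is to run one gel with remade buffer, loading just ladder and dye, and note the voltage and current at the start and after 15 minutes. Low voltage with high current or unusual warmth points to excess salt. Low voltage with modest current suggests a supply limit. Correct voltage with unusually low current suggests dilute buffer or a poor connection. If migration is normal, go ahead with your samples.

If it is still slow, try buffer from a different stock and another tank, then a gel from another lot. Should only one lot run slowly, send us its lot number, expiry date and your voltage and current readings.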